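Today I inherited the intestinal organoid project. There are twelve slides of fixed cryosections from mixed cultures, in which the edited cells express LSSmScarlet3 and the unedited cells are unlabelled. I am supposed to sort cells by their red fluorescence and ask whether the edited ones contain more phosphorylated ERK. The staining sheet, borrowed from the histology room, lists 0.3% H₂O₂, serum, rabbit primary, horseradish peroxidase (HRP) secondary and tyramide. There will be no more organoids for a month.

What has to survive this stain? The red signal does, since it is my only way of telling the two populations apart. That rules out the first item on the sheet. LSSmScarlet3 is a sturdy protein in acid or guanidinium, yet 0.3% peroxide can wipe out its fluorescence within 15 minutes at room temperature. Every edited cell that went dark would be filed as unedited, starting with the weak expressers.

My first choice is to do without peroxide altogether. I will give a slide three PBS washes of 5 minutes each, then an hour in 5% normal serum plus 0.3% Triton X-100, then the primary, more washes and a far-red fluorescent secondary.

Phosphorylated ERK may be too weak for that. In that case I will bring back the tyramide, still skipping the block. Organoids have no blood to perfuse away, so there may be little activity to suppress. I can find out by leaving the HRP secondary off one section and developing it anyway.

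I must remember that the developing solution has its own peroxide, usually 0.0015–0.003%. I cannot assume the reporter tolerates it, as the evidence is slim and no harmless dose has been defined. I will use a short development and check the red signal across that step.

What if I cannot get clean staining without the block? Then cell identity has to come from red images taken beforehand and registered to the final ones, or from an antibody proven to recognise LSSmScarlet3 and raised in something other than rabbit.

Most of the slides stay in the freezer until I have tried the whole procedure. I will record the same fields before and after, with laser power and gain unchanged, and do likewise for a section left in buffer. For each cell, retention is its final intensity over its starting intensity, both with background subtracted. I will also recount, because a respectable average could hide the loss of my dimmest cells.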